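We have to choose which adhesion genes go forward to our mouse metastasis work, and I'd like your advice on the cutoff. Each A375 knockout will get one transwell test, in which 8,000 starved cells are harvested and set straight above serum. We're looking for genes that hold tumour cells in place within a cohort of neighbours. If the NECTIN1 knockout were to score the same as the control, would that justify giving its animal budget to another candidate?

No. A tie is what you should expect from that setup, even though NECTIN1 does restrain migration in dense, settled, starved A375 cultures. With few neighbours or no time to settle, controls move about as freely as knockouts, probably because adherens junctions are missing. Your cutoff would discard the kind of gene you want.

Change the selection assay before allocating animals. Put 40,000 cells on each 6.5 mm, 8 µm insert and hold them for 12 hours in medium lacking serum, IGF1 and insulin. On parallel inserts, confirm live controls with junctions and count the cells that have slipped through. Transfer the rest to serum for 6 hours, then deduct that starting count. Expect the NECTIN1 knockout to outnumber the control.

Your other genes may or may not share this dependence, so test them at high density both with and without the hold, matching total starvation. Remove a candidate on migration grounds only if it shows no gap either way, with measurable crossing and junctions in the controls.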